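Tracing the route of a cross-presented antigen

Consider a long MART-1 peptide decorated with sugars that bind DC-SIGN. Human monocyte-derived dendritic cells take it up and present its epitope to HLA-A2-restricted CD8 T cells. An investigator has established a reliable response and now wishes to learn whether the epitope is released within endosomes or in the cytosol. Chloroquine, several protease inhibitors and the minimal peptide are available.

An inhibitor can locate a processing step only if the cell retains its capacity to display the product. Three hours in 25 µM chloroquine can reduce surface HLA-A2 even though minimal-peptide recognition remains normal. The likely explanation is that plentiful peptide drives T cells maximally despite the loss. The customary control can therefore exaggerate the importance of acidification.

Begin by measuring HLA-A2 after each treatment, reproducing the concentration, timing and activation state of the functional assay. For each donor, calculate:

Retention = (fluorescence with drug − background)/(fluorescence with vehicle − background).

Supplement staining by comparing drug and vehicle at a minimal-peptide concentration that gives the same response as the long antigen. When both measures are preserved, MHC-I loss is an unlikely explanation. When retention is reduced or unknown, describe the response as drug-sensitive and state that processing and MHC-I availability cannot be distinguished. Neither adding donors nor substituting bafilomycin avoids this requirement. The chloroquine effect is sparsely documented, and its contribution to weaker responses is unknown.

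Next, assign the route with compounds that preserve both HLA-A2 and viability. Suitable starting points are epoxomicin at 0.25 µM, MG132 at 10 µM and a cathepsin S inhibitor at 5 µM, applied 30 minutes before and throughout a three-hour antigen pulse. Inhibition by both of the first two supports cytosolic processing, which TAP blockade or an export assay should confirm.

Make this assignment twice, once without LPS and once with 100 ng/ml supplied alongside antigen. TLR4 stimulation can introduce proteasome dependence, although this must be tested for each antigen. Overnight prestimulation is unsuitable because DC-SIGN can fall roughly tenfold.

After washout, measure CD107a/b following 45 minutes of coculture to limit recovery from reversible drugs. Measure overnight interferon-γ as well, since enhancement by TLR4 may escape the brief assay.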